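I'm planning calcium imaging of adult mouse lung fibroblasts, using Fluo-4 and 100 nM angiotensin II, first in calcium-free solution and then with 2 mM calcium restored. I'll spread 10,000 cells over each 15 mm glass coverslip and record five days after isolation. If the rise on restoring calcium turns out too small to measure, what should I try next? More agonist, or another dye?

Best answer: Both ideas change the recording, yet your cells will have spent days settling into their culture conditions by then. Living material brings its past to an assay, and adjusting the assay may not recover what was lost beforehand. The bacterium Acinetobacter baumannii, for instance, makes much less biofilm if its starter culture was shaken rather than left still, even after dilution to the same density. Signals that accumulate in still cultures are probably responsible.

Your equivalent of the starter is several days at roughly 60 cells/mm². Fibroblasts from adult mouse heart, kept that thinly on glass, turn myofibroblast-like, with weaker calcium release and little or no measurable entry. Nobody knows why, and for lung cells it is only a suspicion. Still, you could end up dismissing a pathway that your plating had suppressed.

I would try density first, aiming above the cardiac working target of about 300 cells/mm². Split one pre-plated preparation, and spread half as planned. Resuspend the rest at 1,000 cells/µL and place 10 µL drops on dry coverslips, topping up after one to two hours in a humidified incubator. Image both sets together, and stain spares for the myofibroblast marker α-smooth muscle actin. If spacing is the trouble, the patches should show less staining and more entry, and you should seed in drops from then on.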